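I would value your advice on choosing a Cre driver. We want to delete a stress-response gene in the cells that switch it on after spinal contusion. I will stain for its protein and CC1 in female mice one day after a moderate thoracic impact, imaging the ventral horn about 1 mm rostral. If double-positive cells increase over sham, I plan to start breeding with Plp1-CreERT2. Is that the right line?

That staining cannot choose your driver. In the tissue you describe, grey matter neurons give a CC1 signal that is absent from shams. A purely neuronal protein could produce your predicted increase, and you would spend months deleting its gene in the wrong cells.

Settle identity before breeding. Stain injured and sham sections for your protein, CC1 and NeuN, using a non-mouse NeuN antibody. Large bodies with pale nuclei also indicate neurons when injury has weakened NeuN. On another set, replace NeuN with non-mouse anti-SOX10. Demanding both SOX10 and CC1 is a reasoned, still unproven, way to exclude neurons.

Include adjacent sections missing only CC1, with the same secondaries and exposure. Persistent signal means SOX10-positive cells could be precursors, so exclude autofluorescence, try a mouse IgG block and repeat. Score white matter separately, where CC1 remains usable alongside an injured no-primary control.

Choose Plp1-CreERT2 if induction holds in white matter oligodendrocytes or confirmed grey matter ones. Choose a neuronal driver if it lies in neurons, and hold the cross while identity remains unresolved.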